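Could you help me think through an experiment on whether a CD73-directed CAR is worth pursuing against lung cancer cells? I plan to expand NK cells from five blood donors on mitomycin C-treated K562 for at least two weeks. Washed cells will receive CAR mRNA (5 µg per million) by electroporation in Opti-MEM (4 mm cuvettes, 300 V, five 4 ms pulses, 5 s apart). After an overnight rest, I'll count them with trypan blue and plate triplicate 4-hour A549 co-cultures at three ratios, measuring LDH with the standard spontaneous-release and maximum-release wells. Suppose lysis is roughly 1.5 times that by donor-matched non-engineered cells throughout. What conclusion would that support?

My first question is what separates the two effector populations besides the CAR. One has been pulsed and loaded with RNA, and the pulses will kill some cells. However, you count viable cells after the overnight rest, when most of that loss has happened, so the live effector numbers should be similar. Any lingering injury would tend to weaken killing and understate the CAR's benefit.

I then wonder about LDH, which comes from dying NK cells as well as from A549. If the electroporated cells are leakier, a background borrowed from the controls would not cancel. The standard effector-only spontaneous-release wells handle this, provided each preparation has its own at each density, and plating in fresh medium removes the overnight release. To create a false gain, the engineered cells would need to die specifically on meeting targets, releasing enough LDH to equal half the control killing signal. With small effectors, large LDH-rich targets and only four hours, I think that unlikely across all three ratios.

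Could the pulses or RNA themselves stimulate killing? RNA sensing can activate NK cells, but these have already had two weeks of feeder stimulation, and electroporation generally leaves cytotoxicity unchanged or somewhat lower. A consistent 50% increase is more readily explained by the receptor, particularly as A549 expresses CD73.

I would therefore conclude that the CAR mRNA-engineered cells kill A549 moderately better than donor-matched unmodified cells in short-term culture, most likely through the CAR, and that the construct is worth pursuing. My next step would be to confirm surface CAR expression and test an irrelevant CAR and CD73-knockout A549 to establish antigen dependence. Activity against other lung cancers and safety towards normal CD73-positive tissues would remain open.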